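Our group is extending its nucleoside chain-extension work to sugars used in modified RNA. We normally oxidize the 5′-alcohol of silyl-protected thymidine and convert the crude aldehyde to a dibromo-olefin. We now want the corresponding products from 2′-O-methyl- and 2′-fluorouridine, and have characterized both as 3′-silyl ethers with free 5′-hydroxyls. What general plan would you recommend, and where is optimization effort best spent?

Spend your effort on protecting the uracil before adjusting dryness or reagent ratios. Thymidine tolerates this chemistry with a bare base, but these two uridines are liable to give a highly polar product and hardly any olefin, however long you run them. The base may be trapping the aldehyde, though direct evidence is lacking.

First mask each 5′-hydroxyl as its dimethoxytrityl ether so that it cannot form a benzoate. Next, acylate N3 over 3–4 hours at room temperature in pyridine, using 1.5 equivalents of benzoyl chloride with 1.8 equivalents of diisopropylethylamine. Work up, then release the alcohol with 3% trichloroacetic acid and 3 equivalents of triethylsilane in dichloromethane for an hour. The purified compound should show no imide NH.

Only then should you oxidize with IBX and add the crude aldehyde to premixed CBr₄ and PPh₃. Plan on losing nearly half across those two reactions.

This route is established for 3′-O-TBDPS ethers. TBS ethers probably need the same protection, but they are undocumented here and more vulnerable during detritylation. Try those, or any other base or sugar, on a small scale first.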